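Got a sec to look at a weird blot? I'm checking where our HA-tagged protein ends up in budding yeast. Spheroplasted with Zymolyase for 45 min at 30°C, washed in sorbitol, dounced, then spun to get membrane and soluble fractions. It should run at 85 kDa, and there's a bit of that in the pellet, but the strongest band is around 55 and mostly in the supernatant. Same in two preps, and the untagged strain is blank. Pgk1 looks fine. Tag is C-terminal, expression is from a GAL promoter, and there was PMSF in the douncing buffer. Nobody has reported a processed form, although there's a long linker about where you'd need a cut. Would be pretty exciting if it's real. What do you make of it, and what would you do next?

I suspect cleavage during the prep. Zymolyase contains protease activity, douncing releases vacuolar proteases, and PMSF is short-lived and misses many of them. An exposed linker is an easy target, and cutting there would release a soluble tagged fragment from a membrane-bound protein. Reproducibility doesn't exclude that, and Pgk1 is too stable to reassure you.

1. Split one induced culture. Put some directly into cold TCA at 10 to 20% final, bead beat and extract in sample buffer. Take matching TCA samples after spheroplasting, douncing and spinning. If the 55 kDa band is missing initially and appears later, you have found the step responsible.
2. If it appears during the prep, shorten the digestion, wash the spheroplasts thoroughly and keep everything cold. Add a full inhibitor cocktail with pepstatin A, EDTA and fresh PMSF. If that fails, use a pep4Δ prb1Δ strain or cryogenic grinding.
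3. If it is already in the immediate TCA sample, it exists in cells, but could reflect GAL overexpression. Try a short induction and, preferably, the native promoter.
4. If it persists at native levels, look for the other half with an N-terminal tag, provided that won't disrupt targeting, and mutate the linker. A pulse-chase would distinguish processing from an internal start.

For now, don't conclude that the protein is soluble, since the blot only follows its tagged end.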